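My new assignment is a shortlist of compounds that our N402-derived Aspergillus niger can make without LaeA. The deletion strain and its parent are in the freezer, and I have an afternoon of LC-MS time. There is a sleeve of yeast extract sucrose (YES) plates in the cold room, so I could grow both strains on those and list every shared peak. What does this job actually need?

Shared peaks on YES would give me a misleading shortlist. In this lineage, the mutant keeps making asperrubrol, atromentin and JBIR86 there, although it makes little or none on Czapek yeast autolysate (CYA) agar. Why remains unknown.

I need to pour CYA, run both strains in triplicate on it alongside YES, and add liquid nitrate minimal medium if time permits. Each medium gets its own mutant-to-parent ratios. I will list a compound as independent only if it holds up on at least two contrasting media where the parent makes it, and I will name those media.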